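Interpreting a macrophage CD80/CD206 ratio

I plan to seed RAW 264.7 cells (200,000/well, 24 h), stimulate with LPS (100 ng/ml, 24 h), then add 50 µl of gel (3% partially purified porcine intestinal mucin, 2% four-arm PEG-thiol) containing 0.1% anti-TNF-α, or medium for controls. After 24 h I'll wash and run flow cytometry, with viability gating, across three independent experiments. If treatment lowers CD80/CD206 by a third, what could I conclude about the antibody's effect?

Let's imagine that we credit the antibody with this drop and later find that we were wrong, although viability was good and all three experiments agreed. Working backwards, the cytometer correctly reported a difference between wells, so we reach the step where the wells first differed. One received medium, while the other received antibody, mucin and PEG-thiol together. Our control cannot separate those ingredients.

Could the carrier alone lower the ratio by a third? We would need only a 33% fall in CD80, a 50% rise in CD206, or roughly a 20% shift in each. CD206 is usually low after LPS, so a small absolute change could do it. Meanwhile, we are adding 1.5 mg of mucin and 1 mg of PEG-thiol, against 50 µg of antibody. Mucin glycans can engage macrophage lectins, partially purified intestinal material can carry endotoxin and other microbial products, and thiols can alter redox signalling. These could push the ratio either way, and an effect as large as ours is entirely plausible. Viability gating would reveal none of it.

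We can also ask whether the antibody would act through TNF-α at all. RAW 264.7 cells carry Fc receptors, and tens of micrograms of IgG per well could engage them, particularly if aggregated or displayed on a gel. This is probably secondary to the carrier, but it matters for claiming neutralisation.

We could therefore conclude that the complete formulation lowers CD80/CD206 relative to medium, but the antibody's contribution would remain unknown. We should add gel alone and gel with a matched isotype antibody, using the same mucin batch and LPS schedule, plus free anti-TNF-α, and report each marker separately. A lower ratio with anti-TNF-α gel than with isotype gel is the result that would support a specific antibody effect.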